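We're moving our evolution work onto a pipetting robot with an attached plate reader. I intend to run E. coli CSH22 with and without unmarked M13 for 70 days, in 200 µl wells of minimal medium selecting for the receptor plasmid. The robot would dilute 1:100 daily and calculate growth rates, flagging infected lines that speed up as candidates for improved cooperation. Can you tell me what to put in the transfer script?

Those flags could credit cooperation to wells that contain no phage. Under plain daily dilution, M13 can disappear from most populations, even if infection helps at first and the plasmid is retained. The bacteria also speed up on their own. Whether loss comes from phage-free daughters accumulating or resistant mutants spreading is unresolved, but a daily supply of ancestral hosts maintains the phage in this regime, whoever does the pipetting.

1. Grow a fresh overnight culture of uninfected ancestor from frozen stock for each day's run. Dilute it 1:100 and load it in its own reservoir.
2. Dispense 196 µl of medium into each new well.
3. Add 2 µl of diluted ancestor to every infected and control well. Do this before handling infected cultures, to keep the reservoir clean.
4. Using fresh tips, add 2 µl from the corresponding old well. About 1% of the inoculum is now fresh hosts. About 50% also works, but would replace half of your evolving population.
5. Schedule a glycerol freezer plate at the start and every week.
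6. On the same days, filter a sample from every population, including controls. Spot 2 µl on a 0.7% LB agar overlay containing 200 µl of uninfected ancestral culture. Follow negative spots with PCR for phage genes.
7. Test phage from flagged lines on both the ancestor and the hosts they evolved with. Retained phage can evolve to harm the ancestor, and good growth of the resident cells can hide that.

The added cells introduce gene flow and horizontal transmission. That is why the controls must receive them equally, and your report should describe the populations as receiving daily immigrants.

Put the supplement in the script from day one, and accept a flag only when that well also tests positive for phage.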